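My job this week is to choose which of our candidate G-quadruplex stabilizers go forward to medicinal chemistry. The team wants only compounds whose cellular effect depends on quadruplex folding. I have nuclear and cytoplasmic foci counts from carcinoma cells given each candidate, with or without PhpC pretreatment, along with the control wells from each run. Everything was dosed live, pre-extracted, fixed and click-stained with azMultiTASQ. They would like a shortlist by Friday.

Each count combines the foci present in that background with whatever the candidate adds. Although PhpC is a destabilizer, it can raise the background in this preparation, slightly in nuclei and severalfold in cytoplasm. If I kept only compounds whose totals dropped with PhpC, I could discard the very ones we want.

I therefore need to find PhpC-only wells among the controls, or request new runs that include them. For each run and compartment, I'll take means for vehicle (V), candidate (L), PhpC (P) and the pair (PL), and compute R = (PL/P)/(L/V). A candidate qualifies if L/V is convincingly above one and log R is below zero when tested across runs. I'll also require PL − P to be smaller than L − V and inspect crowded images for saturation, so that an inflated background cannot earn a compound its place.

The assay has had little validation. I'll show our own P/V beside the shortlist and ask for the same four conditions with γH2AX before anyone starts synthesis.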